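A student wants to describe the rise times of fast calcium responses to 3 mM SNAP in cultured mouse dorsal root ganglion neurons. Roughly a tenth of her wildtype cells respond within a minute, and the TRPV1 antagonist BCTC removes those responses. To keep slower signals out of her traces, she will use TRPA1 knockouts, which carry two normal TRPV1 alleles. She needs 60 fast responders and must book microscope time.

**1. Most people would first divide the target count by the wildtype response rate. Is that reasonable here?**

Yes. That calculation assumes that deleting one channel leaves the other's responses roughly intact. The assumption can fail when TRPV1 is deleted: slow, TRPA1-mediated SNAP responses may almost disappear, although acute TRPV1 blockade largely spares them and strong mustard oil still works. Even that loss depends on the agonist, as many TRPV1 knockout neurons respond to lidocaine or hemin.

Her mice, however, have normal TRPV1 genes. The dependence runs one way, and fast, TRPV1-mediated responses largely survive TRPA1 deletion. Her wildtype rate is a sensible starting estimate.

**2. How many neurons should she image, and how should she score them?**

Collecting k responders at rate p takes about k/p cells, so she needs roughly 60/0.10 = 600 healthy neurons. Booking time for 900 allows for sampling variation and a somewhat lower rate.

She should record a baseline, apply SNAP for five minutes and finish with a viability control such as ATP. She then plots a histogram of fold changes and places the threshold at the first minimum after the background peak. Cells that cross it within about one minute count as fast, provided her own latencies support that boundary. For each of these cells, she measures rise time and amplitude.

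**3. Does she need anything more before going ahead?**

No extra experiment is needed. BCTC has already tied the fast component to TRPV1, and she has no unexpectedly missing response to restore by sensitization. Evidence on how these channels support each other is limited and differs between labs, so she should check the responding fraction and response size on her first coverslips. She can then update p if necessary and continue until she has her 60 cells.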